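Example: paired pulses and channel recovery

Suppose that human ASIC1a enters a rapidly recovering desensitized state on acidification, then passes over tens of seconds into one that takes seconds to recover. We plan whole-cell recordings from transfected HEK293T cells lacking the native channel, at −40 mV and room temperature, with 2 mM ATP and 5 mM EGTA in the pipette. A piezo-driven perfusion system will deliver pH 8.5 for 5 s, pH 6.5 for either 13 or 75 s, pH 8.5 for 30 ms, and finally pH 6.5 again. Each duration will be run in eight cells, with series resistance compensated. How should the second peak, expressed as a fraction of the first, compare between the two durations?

I'll start with where the channels are when the acid is removed. After either 13 or 75 s at pH 6.5, nearly all are desensitized. The 30 ms at pH 8.5 lets channels in the rapidly recovering state become available again, but rescues only a few percent at most from a state that takes seconds to recover. The second peak therefore reports how many have not yet made the slow transition.

I do wonder whether irreversible rundown could imitate this, since ASIC1a responses can decline with repeated acidification and a longer exposure gives more time for loss. To account for the difference by itself, rundown would have to remove a large share of the current in just 62 extra seconds. The pH is mild, the channels are closed for most of that time, the pipette supplies ATP and calcium buffering, and each response is normalised to its own first peak. I would expect a smaller contribution, in the same direction as the proposed effect. A further test pulse after a long rest at pH 8.5 would measure it, because slowly recovering channels would return and lost ones would not.

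I also ask whether 30 ms is too short for any recovery, leaving both ratios near zero. Piezo switching can exchange solution around a small, well-positioned cell within several milliseconds, and alkaline pH strongly accelerates ASIC1a recovery. Incomplete recovery from the fast state would scale both ratios similarly and preserve their order.

So I expect the second peak to be a clearly smaller fraction of the first after 75 s than after 13 s. As a rough illustration, a 40 s time constant for one-way entry into the slow state would leave about 70% and 15% of channels able to recover quickly, with the measured ratios lower if that recovery is unfinished at 30 ms.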